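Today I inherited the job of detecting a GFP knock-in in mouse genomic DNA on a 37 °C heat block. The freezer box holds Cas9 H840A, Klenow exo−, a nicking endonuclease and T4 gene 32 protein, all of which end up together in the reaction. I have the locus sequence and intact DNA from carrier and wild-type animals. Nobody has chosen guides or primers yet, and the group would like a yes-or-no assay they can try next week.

My first instinct is to match each primer to the flap that Cas9 exposes and check the overall melting temperature (Tm). That only describes binding to the original DNA, though. Exponential growth requires each primer to bind the other's product too.

Where does that product end? Cas9 apparently remains in place and Klenow cannot shift it, so the strand stops on reaching the opposite protospacer. It never acquires the second flap sequence. Only the primer's 3′ overhang, lying between the sites, can pair with it, and gene 32 protein will be weakening that duplex. An overall Tm would credit me with about 16 bases that contribute nothing at this step.

That gives me my plan.

1. I will pick guides within the insert on opposite strands, 100–250 bp apart, with the PAMs on the outside.
2. I will write each primer as a 5′ nicking-site tail plus the complement of protospacer positions 16 through 1, numbering from the PAM-distal end. A Tm of 40–56 °C is fine here.
3. I will carry on past position 1 until the overhang, with everything else deleted from the calculator, has a nearest-neighbor Tm over 50 °C. I expect to need 15–25 bases. This is the step that decides the design.
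4. I will sketch both truncated strands and verify that the returning primer still clears 50 °C on each.
5. I will preincubate DNA and loaded Cas9 for 15 minutes, then amplify for 90 minutes with 50 nM of each primer. For genomic DNA, gene 32 protein goes up from 2 to 8 µM.
6. I will read out with capture and reporter peptide nucleic acid probes to the amplicon's middle, alongside wild-type, water and no-Cas9 controls. Two gel bands about 20 bp apart would not alarm me.

The roadblock is an inference and the cutoff comes from experience. If we switch polymerase, I will try a ladder of overhang lengths.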